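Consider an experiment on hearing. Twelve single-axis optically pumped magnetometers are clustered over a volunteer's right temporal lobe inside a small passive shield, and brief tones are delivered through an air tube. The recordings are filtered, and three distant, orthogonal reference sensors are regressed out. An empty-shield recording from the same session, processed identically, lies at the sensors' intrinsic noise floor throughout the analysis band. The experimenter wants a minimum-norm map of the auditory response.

The empty-shield recording is already at the sensors' noise floor, so regression has left no appreciable environmental field to remove.

Small passive shields often leave much more. When strong, nearly uniform interference survives regression, first-order homogeneous field correction is worth trying. It projects out the three uniform field patterns, and can improve the signal-to-noise ratio (SNR) even while halving sensor amplitudes. Here it would sacrifice three of twelve dimensions and part of the auditory field with no such interference to remove in return.

The ordinary analysis is therefore appropriate. Exclude bad channels, epoch the regressed data around the tones, and estimate the noise covariance from the prestimulus intervals. Average the epochs and compute the minimum-norm estimate with the unmodified lead field. Report SNR as |peak mean − baseline mean| divided by the baseline standard deviation.

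Finally, map sensitivity by taking the norm of each cortical location's lead field. The maximum should lie near auditory cortex and within the well-sampled region. Distrust activity at the array's edge, where sensitivity is low.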